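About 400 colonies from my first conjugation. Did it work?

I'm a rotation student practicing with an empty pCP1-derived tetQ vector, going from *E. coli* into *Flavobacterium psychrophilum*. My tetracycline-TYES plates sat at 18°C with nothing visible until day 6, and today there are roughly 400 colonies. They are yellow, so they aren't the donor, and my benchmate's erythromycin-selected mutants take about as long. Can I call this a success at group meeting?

Plasmid-free *F. psychrophilum* can produce hundreds of colonies on tetracycline-TYES after 6–7 days. Your count, color and timing therefore show neither success nor failure.

Repeat with a vector carrying aac(6′)-aph(2″) in place of tetQ, selecting on 10 µg/mL gentamicin. Real transconjugants should show in about 3–4 days. The evidence comes from one strain, so run an otherwise identical mating whose donor lacks the plasmid, and make sure it yields nothing. Announce success once you have extracted the plasmid from restreaked colonies. For now, describe your 400 as unverified.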